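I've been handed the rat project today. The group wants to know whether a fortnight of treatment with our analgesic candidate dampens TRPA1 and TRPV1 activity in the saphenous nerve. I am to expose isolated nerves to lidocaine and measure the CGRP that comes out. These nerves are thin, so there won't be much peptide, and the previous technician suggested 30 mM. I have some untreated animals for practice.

I need release that depends on the channels, and more lidocaine could cost me that. In mouse sciatic nerve, 10 mM gives a response that all but vanishes without either channel. At 30 mM, normal output falls and channel-independent secretion, partly from stored calcium, hides the loss. Our drug could look inert.

I can't assume rats share those thresholds. I'll start the practice nerves at 10 mM for five minutes, with and without blockers of both channels, and try calcium-free buffer too. I'll adopt a concentration only if both checks nearly eliminate release.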